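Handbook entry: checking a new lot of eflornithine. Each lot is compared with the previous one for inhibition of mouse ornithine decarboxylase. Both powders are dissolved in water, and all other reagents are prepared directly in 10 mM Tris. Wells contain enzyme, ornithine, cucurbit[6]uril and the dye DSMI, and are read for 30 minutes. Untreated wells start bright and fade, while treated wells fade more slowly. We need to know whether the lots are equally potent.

These traces fall because newly made putrescine pushes DSMI out of cucurbit[6]uril. DMSO also displaces the dye and can shrink the assay window above roughly 0.005%. Everything here is aqueous, so proceed normally.

1. Read each lot without enzyme, to confirm that it leaves the reporter bright.
2. Fit initial slopes from the continuous traces, because these track putrescine production.
3. Divide by the untreated slope, to express each dose as remaining activity.
4. Compare the dose-response curves at equal preincubation times, because eflornithine's inhibition develops over time.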